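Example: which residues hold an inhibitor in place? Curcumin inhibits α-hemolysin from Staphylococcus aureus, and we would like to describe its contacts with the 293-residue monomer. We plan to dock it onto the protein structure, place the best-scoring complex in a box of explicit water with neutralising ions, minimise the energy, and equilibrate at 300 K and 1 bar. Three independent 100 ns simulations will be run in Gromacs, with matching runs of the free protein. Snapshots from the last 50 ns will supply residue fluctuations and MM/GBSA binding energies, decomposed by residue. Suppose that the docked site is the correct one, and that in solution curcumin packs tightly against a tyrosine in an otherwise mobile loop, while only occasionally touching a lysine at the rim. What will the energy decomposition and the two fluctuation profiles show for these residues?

Let's start with what we measure. The decomposition averages each residue's van der Waals, electrostatic and solvation terms over snapshots, so persistent packing scores well and occasional contact is diluted. Fluctuations measure movement about an average position after alignment. If curcumin didn't hold the loop, we'd see a small tyrosine term and similar mobility in both systems.

Could the lysine's charge make it look important? Its electrostatic term may be sizeable in some frames, but desolvation largely cancels it, so we should read the net contribution.

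Could continuing relaxation mislead us? Drift would inflate fluctuations, but we discard 50 ns and start both systems from the same protein structure. To reverse the ranking, it would have to disrupt a correct, tightly packed site across three runs, which is unlikely. Comparing the two halves of the analysed window will show whether the magnitudes have settled.

We therefore expect the tyrosine to be a leading favourable contributor, roughly −1 to −3 kcal/mol and mostly van der Waals. Its loop should show a fluctuation peak in the free protein that is damped in the complex. The lysine should contribute little, with variable values and similar mobility in both profiles. These energies rank contacts and aren't quantitative predictions of mutation effects.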